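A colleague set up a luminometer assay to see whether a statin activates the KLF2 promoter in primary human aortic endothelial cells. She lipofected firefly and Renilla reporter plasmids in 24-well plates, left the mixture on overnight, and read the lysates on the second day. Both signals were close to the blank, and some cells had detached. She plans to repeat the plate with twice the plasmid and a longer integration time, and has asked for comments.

The repeat is unlikely to solve this. More plasmid helps unpredictably, and overnight complexes can kill endothelial cells. Moreover, DNA that reaches the cytosol can activate cGAS–STING and the kinases TBK1 and IKKε, which appear to suppress reporter expression through an interferon response. The most useful change is to inhibit these kinases throughout the first day with MRT67307, which raises transgene protein roughly four- to fivefold in this cell type.

She should seed 20,000–23,000 cells/cm², about 40,000 per well, and transfect the next day at 80–90% confluence in complete medium. The two plasmids together should total 100 ng per well, following the rule of 2.5 µg per million cells. The DNA goes into 50 µL Opti-MEM with 0.2 µL P3000, and is combined with a second 50 µL containing 0.75 µL Lipofectamine 3000. After a 10-minute wait, she should add MRT67307 to the cells at 5 µM final, followed at once by the complexes.

The complexes must be rinsed off at four hours, or sooner if the cells look unwell, because the inhibitor does not prevent their toxicity. **The replacement medium must also contain 5 µM MRT67307**, as stopping here forfeits the gain. At about 24 hours she should wash into inhibitor-free medium, and at about 48 hours read the plate, with statin treatment falling after the washout. Expression lasts through that day.

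For her donor, she should first try zero to 5 µM inhibitor with 100 and 200 ng DNA and pick the lowest adequate doses that leave cells healthy. The supporting evidence is mostly bulk immunoblotting, so she should confirm the gain by blot against an inhibitor-free transfection and count reporter-positive cells. Empty-vector wells need matching DNA and inhibitor, and a known inducer should activate the reporter normally. Since KLF2 is tied to inflammatory signaling, she must verify that innate signaling has recovered or choose another method.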